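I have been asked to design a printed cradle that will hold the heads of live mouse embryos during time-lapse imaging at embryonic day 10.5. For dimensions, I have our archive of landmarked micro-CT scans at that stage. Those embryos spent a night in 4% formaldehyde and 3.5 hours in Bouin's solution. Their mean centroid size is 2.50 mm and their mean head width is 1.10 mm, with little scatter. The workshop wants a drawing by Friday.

Before drawing anything, I must divide these sizes by 0.735. This Bouin's schedule can take just over a quarter off a head's linear size, probably by dehydration, and neither scanner calibration nor low scatter would warn me. Even a customary allowance of 10–20% would leave the cradle too tight.

I will record a measured centroid size of 2.50 mm, the factor, and a fresh estimate of about 3.4 mm. Width becomes roughly 1.5 mm, assuming every axis shrinks similarly. Adding back 26.5% would undercorrect, because that loss is a share of the larger, original head. I need no cube root either. Centroid size is the square root of the summed squared landmark distances from their centroid, so it is already a length.

The factor rests on thin, two-dimensional evidence, and labs disagree, so I should check it before the final print:

1. I will split fresh litters across candidate fixatives, including our archive's recipe, and count tail somites.
2. I will photograph each embryo submerged in one resting position when fresh, fixed and scanned.
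3. Using identical landmarks, I will divide each step's mean centroid size by the fresh mean to get our own factor.
4. I will superimpose the landmarks, regress out somite stage, and find each embryo's Procrustes distance from its fresh configuration.
5. I will reposition and remeasure about ten embryos on separate days to see whether processing effects exceed my error, remembering that a changed resting pose can mimic distortion.

The cradle's contours must stay forgiving, since enlarging a scan cannot undo warping. For new scans I would try overnight 4% formaldehyde with 5% glutaraldehyde, then an hour in iodinated contrast agent. Such mixtures lose only about 2–8%. The 1% glutaraldehyde version keeps size better, but can deform badly when scanned in air.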